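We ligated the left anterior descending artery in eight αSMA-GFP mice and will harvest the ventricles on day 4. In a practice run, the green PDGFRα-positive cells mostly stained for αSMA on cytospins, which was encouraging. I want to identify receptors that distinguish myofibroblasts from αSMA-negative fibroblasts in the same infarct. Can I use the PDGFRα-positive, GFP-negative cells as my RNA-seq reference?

Not on day 4. Your cytospins show that green cells are genuine, but expect roughly 80% of αSMA-positive cells to lack GFP then. They will enter your reference and shrink the receptor differences.

Sort fixed fibroblasts on αSMA antibody, using RNase inhibitors and excluding green cells from the reference, after checking that you recover usable RNA. Alternatively, move to around day 10, when agreement should exceed 90% both ways, although the biology differs. These estimates rest on little data, so co-stain GFP and αSMA across all fibroblasts on your chosen day first.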